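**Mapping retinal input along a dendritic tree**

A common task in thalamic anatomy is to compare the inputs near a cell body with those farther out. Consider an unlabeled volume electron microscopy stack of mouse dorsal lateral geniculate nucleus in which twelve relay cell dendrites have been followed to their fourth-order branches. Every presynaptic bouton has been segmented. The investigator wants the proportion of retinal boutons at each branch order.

Most investigators begin by calling large boutons with pale mitochondria retinal. This rule can also admit F2 boutons, the dendritic terminals of interneurons, which overlap in volume and often lack clearly dark mitochondria. Their flattened vesicles and symmetric synapses may be unresolvable, so identification must rest on connections.

1. Grade mitochondria across consecutive sections as pale, dark, ambiguous or absent. Apply no size cutoff, which would discard small retinal boutons.
2. Inspect each pale or ambiguous bouton on all sides. One that both gives and receives synapses is F2.
3. Trace the remainder. Reject those arising from dendrites with presynaptic sites, accept those on axons with consistently pale mitochondria, and leave doubtful cases unresolved.
4. For each branch order and dendrite type, give the putative retinal fraction as R/N to (R+U)/N. Here R counts accepted boutons, U unresolved candidates and N all boutons, including those without mitochondria.

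Evidence for this overlap is mixed across laboratories, and the size of the overcount is unknown. Measure it locally by recording how many pale boutons were rejected as F2.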